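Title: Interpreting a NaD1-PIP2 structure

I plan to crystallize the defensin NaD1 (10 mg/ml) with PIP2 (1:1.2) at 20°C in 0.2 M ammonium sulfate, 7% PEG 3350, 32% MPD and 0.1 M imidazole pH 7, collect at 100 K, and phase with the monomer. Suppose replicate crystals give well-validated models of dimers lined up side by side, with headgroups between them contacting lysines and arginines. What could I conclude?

If this structure misled me despite good validation, where would the mistake be? The likeliest place is treating lattice neighbours as a real assembly, since replicate crystals would reproduce the same packing. Concentrated protein and 32% MPD could favour contacts that are weak in water.

For that to explain the result, though, the links between dimers would have to be incidental. Here they contain the ligand itself, with highly charged headgroups bridging lysines and arginines, at about one lipid per protein. That is how I would expect a multivalent lipid to assemble a cationic defensin. MPD may strengthen the electrostatics, but 0.2 M ammonium sulfate screens and competes with them. If the same bridging site repeats across crystallographically independent dimers, a packing accident becomes quite unlikely. The lattice could much more easily select the oligomer's length and curvature.

Could I be mistaking sulfate for lipid phosphates? That is plausible for isolated peaks, but sulfate cannot explain continuous omit density for an inositol ring with correctly placed phosphates. Phasing with a protein-only monomer wouldn't introduce that density either.

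I would conclude that NaD1 binds PIP2 headgroups through the observed basic residues, and that PIP2 bridges its dimers into an oligomer that probably also forms outside the crystal. Crosslinking with and without PIP2 in aqueous buffer would confirm that. The exact size on a membrane and any role in permeabilization remain hypotheses, which I would test by mutating the bridging residues.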